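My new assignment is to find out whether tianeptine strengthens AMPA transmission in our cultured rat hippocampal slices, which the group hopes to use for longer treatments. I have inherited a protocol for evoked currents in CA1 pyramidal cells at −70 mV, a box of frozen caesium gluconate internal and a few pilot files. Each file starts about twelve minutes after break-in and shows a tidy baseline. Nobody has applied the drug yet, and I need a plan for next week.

What happened during those twelve minutes? The pipette would have been draining the polyamines that restrain calcium-permeable AMPA receptors. Even at −70 mV, that can leave EPSCs on a plateau two to three times their starting size. Tianeptine and δ agonists seem to work by lifting the same restraint, so I could get a convincing false negative.

Above all, then, I need 100 µM spermine inside. I will make fresh internal with, in mM, 0.1 spermine, 105 Cs-gluconate, 30 CsCl, 10 HEPES, 8 NaCl, 0.2 EGTA, 4 Mg-ATP, 0.3 Na-GTP and 7 disodium phosphocreatine. The pH will be 7.4 and the osmolarity just under the bath's.

I will keep the holding potential, block NMDA and GABA-A receptors, and stimulate every 6–10 seconds for roughly 20% of the maximal response. My files will start at break-in. For each cell I will calculate the 10–15 minute mean over the first 30 seconds' mean, hoping for about one. A much higher ratio would point to washout.

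Next comes 50 µM tianeptine, with the readout 10–20 minutes later. I must avoid pathways that have undergone long-term potentiation, since they too may have no room to grow.

Will this carry over to cultures? Support comes mainly from young mouse CA1, the mechanism is inferred, and not every lab finds the same thing. I will alternate cells with and without spermine to see for myself.

Any enhancement should reverse in 200 µM NASPM if calcium-permeable receptors carry it, and fail with 0.5 mM internal GDP-βS if it needs postsynaptic G proteins. Spontaneous EPSCs should get bigger without occurring more often. I will try µ and δ antagonists separately, expecting partial losses if both receptors contribute.

I won't extrapolate to selective µ agonists. Some merely disinhibit even in undialysed tissue, so each would also need field recordings with inhibition intact and blocked.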